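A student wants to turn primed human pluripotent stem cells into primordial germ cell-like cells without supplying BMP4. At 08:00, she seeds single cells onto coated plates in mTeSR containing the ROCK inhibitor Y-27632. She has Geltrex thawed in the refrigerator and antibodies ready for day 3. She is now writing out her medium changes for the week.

1. When should she cover the cells with matrix?

She should add medium containing 4% Geltrex, mixed cold, at about 10:00 today. This produces amnion-like cells together with germ cell-like cells.

2. Why not wait for tomorrow's feed?

The timing determines fate. Starting at 24 hours gives epiblast-like or amniotic cysts lacking germ cell-like cells, even with adjusted seeding density.

3. What happens to the ROCK inhibitor?

Today's overlay must include 10 µM Y-27632 to protect the newly seeded cells. From 08:00 tomorrow, she renews the overlay daily without it.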